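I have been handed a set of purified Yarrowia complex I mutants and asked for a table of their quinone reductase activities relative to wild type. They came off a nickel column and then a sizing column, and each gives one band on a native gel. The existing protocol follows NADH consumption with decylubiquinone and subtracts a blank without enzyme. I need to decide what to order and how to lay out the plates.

My first question is what else in these tubes could oxidize NADH. Yarrowia's alternative dehydrogenase, NDH2, can follow complex I through both columns without showing on a native gel. My blank would miss it, and its amount varies too much for a fixed correction. A dead mutant could therefore look alive.

Could I subtract whatever piericidin leaves? That would remove NDH2, but it would also erase the activity of a truly resistant mutant.

So I will order deamino-NADH, which complex I accepts and NDH2 barely touches. Each sample gets four conditions: 200 µM deamino-NADH or NADH, each with and without 1 µM piericidin A, all with 200 µM decylubiquinone. I will fit the linear fall in A340 minus A380, using 4.81 mM⁻¹ cm⁻¹. An inhibitor-insensitive rate confined to NADH will flag contamination.

My table will use the deamino-NADH rates, with inhibited wild type as the floor. Any mutant sitting at that floor gets listed as undetectable, and I will leave it unnormalized, since dividing by a low complex I content would manufacture activity.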